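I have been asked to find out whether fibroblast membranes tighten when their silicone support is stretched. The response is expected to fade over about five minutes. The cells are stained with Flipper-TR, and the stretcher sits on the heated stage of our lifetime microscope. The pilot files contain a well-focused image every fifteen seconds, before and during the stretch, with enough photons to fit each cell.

Could the response disappear before I measure it? That happens when cells recover on their way from a device to the microscope. I would then stain them alive, fix them with paraformaldehyde while still perturbed, and check an identically fixed osmotic pair, since lifetime differences can survive fixation. But this stretcher is on the stage, and fifteen-second frames easily resolve a five-minute response. I will image live as usual, compare each cell's lifetime with its own starting value, and record unstretched cells on the same schedule to check for drift.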